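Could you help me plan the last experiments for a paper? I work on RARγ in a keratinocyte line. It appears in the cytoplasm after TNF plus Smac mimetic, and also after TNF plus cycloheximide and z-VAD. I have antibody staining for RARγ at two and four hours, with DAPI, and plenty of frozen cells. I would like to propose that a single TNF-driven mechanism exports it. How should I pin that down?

Start by staining RARα under both cocktails, because your two results may have different explanations. TNF plus Smac mimetic can release RARγ while RARα stays nuclear, whereas TNF, cycloheximide and z-VAD can release both. That distinction rests largely on representative images from different cell types, so check it in your keratinocytes.

1. Image the two receptors with matched labeling and timing, including untreated cells and times before rupture.

2. Subtract background and calculate each receptor's cytoplasmic share of its total integrated signal. Look for shifts beyond untreated replicate variation, and confirm them by fractionation.

3. Draw a separate conclusion for each cocktail. If RARα stays behind, release is selective relative to it. If it leaves too, that condition cannot support a mechanism specific to RARγ.

4. Where release is selective, apply each ingredient alone. Smac mimetic may suffice, which would point toward cIAP inhibition. Follow up with inhibitors and genetics.

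5. If you also want to claim a role in death, deplete RARγ under each cocktail and rescue with a cytoplasm-restricted mutant. Even nonspecifically released protein can act.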